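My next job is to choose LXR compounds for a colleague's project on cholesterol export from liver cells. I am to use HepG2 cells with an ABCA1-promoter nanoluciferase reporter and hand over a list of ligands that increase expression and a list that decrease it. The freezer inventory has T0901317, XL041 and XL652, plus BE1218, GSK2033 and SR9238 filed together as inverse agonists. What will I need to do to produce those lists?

Above all, I need to see which side of vehicle each ligand falls on, in these cells and my colleague's medium. Copying the inventory headings won't do. BE1218 shares its biphenyl sulfone scaffold with GSK2033 and SR9238, yet it partially activates an ABCA1 reporter in CCF-STTG1 cells in charcoal-stripped serum, where they suppress it. They part ways in HepG2 too, with BE1218 activating a lipogenic reporter and the other two lowering lipogenic transcripts. That gives me a starting expectation, but it doesn't settle what native ABCA1 will do here.

So I'll run individual concentration-response curves and score them as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Anything negative is a suppressor. Anything with a positive plateau under 100 is a partial agonist. I'll write "suppressor" deliberately, since a falling signal doesn't demonstrate inverse agonism. GSK2033 and SR9238 might simply be opposing the cells' own sterols.

Dose matters with this reporter. Above 1 µM, SR9238, XL041 and XL652 give spurious activation in HepG2 nanoluciferase assays, which could put a compound on the wrong list. I'll begin at or below 1 µM, remembering that a weak agonist may need more.

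Next comes TR-FRET for SRC1 recruitment to LXRα and LXRβ, as backing for the curves. Agonist potency at LXRβ tracks ABCA1 reporter potency well, but BE1218 recruits fully while inducing only partly, so my efficacy figures must come from cells. Whatever fails to recruit gets another run at LXRβ against 3 µM 24-hydroxycholesterol to look for antagonism.

Before handing anything over, I'll give triplicate wells 24 hours with vehicle, T0901317 or each ligand at its working concentration, and measure endogenous ABCA1 mRNA and viability. As long as T0901317 induces and the cells stay viable, I'll write the two lists according to whether that mRNA rises or falls.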